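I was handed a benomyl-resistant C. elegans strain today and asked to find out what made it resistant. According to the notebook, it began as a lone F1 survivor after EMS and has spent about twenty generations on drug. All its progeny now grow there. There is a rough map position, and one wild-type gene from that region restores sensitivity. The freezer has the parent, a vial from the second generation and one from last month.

First I need the second-generation vial sequenced beside the parent, with heterozygous calls kept. I will check that it predates any backcross, take DNA promptly after thawing and refreeze some animals.

Taking homozygous variants from last month's stock would be easier, but the rescue bothers me. It suggests a recessive allele, and the founder should have had only one copy. Perhaps a second heterozygous loss of function in the same complex got it through. Once the first allele fixed, nothing would protect a partner whose homozygotes are dead or sterile. Ignoring selection and linkage, carriers fall to 2/(2^n + 1) of fertile worms after n selfings, about 0.2% by ten. Those forces could slow the decline, but I cannot count on anything lasting twenty generations.

So the recent vial is only a comparison, and variants missing from it stay on my list. I will keep missense, nonsense, splice and frameshift changes, including those in essential genes, without assuming gain of function or demanding fractions near 0.5.

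Next I will trim the list by mapping and run RNAi against every remaining candidate in wild type on benomyl. I must keep going after the rescuing gene scores. Partial knockdown might reveal an essential partner, though a blank plate will not eliminate one.

I will also edit the leading allele into a clean background and test both zygosities. If heterozygotes grow as the founder did, it is dominant and I can stop. That remains possible, since partner loss has very little evidence behind it. If knockdown mimics the mutant, though, I expect them to fail.

In that case I will build double heterozygotes and compare them with each single at the notebook's original dose, looking for survival of only the doubles. I need lots of animals, because survivors could be rare and runty. Any lethal or sterile allele goes over a balancer, and I will genotype it after thawing.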